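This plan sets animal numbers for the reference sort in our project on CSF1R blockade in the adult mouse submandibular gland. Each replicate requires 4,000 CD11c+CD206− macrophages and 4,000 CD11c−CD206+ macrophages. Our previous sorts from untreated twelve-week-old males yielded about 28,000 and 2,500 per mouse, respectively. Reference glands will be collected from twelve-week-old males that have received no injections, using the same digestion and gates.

Untreated yields become unreliable guides once mice receive anti-CSF1R, because subsets may be depleted unequally. CD206+ loss varies between labs, so any dosed cohort would need a pilot. These reference mice receive no antibody, however, and match the animals behind our existing yields. We will therefore use those yields directly.

With a safety factor of 1.5, the target is 6,000 cells per subset. Dividing by yield and rounding up gives one mouse for CD11c+ cells and three for CD206+ cells. We will pool three mice per replicate.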